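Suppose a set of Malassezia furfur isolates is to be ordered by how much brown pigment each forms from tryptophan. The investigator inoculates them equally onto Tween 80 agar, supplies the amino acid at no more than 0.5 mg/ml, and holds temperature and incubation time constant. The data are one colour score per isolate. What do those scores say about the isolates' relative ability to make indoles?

Colour requires both ability and conditions that elicit it. Those conditions include carbon and inorganic sulfur as well as tryptophan nitrogen, and strains differ in their response. Hence a dark score demonstrates ability, whereas a pale score on this agar may reflect either strain or medium. To separate the two, first supply favourable conditions by screening on peptone-free mDixon or a glucose, salts and lipid medium with sulfate, against tryptophan-free controls. Then transfer pale isolates to whichever base was not used. Neither is proven better, and browning on either overturns a negative result.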